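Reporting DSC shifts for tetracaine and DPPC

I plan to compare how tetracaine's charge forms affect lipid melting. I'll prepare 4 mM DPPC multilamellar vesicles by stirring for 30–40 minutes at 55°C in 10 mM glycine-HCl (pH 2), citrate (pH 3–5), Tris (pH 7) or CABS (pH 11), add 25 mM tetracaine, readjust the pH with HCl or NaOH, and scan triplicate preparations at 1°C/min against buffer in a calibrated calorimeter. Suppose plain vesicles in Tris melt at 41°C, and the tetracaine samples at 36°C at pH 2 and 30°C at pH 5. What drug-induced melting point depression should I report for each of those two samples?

Subtracting a single neutral blank works when the lipid itself is unchanged across the conditions. DPPC meets that requirement over a broad pH range because it stays zwitterionic, so plain vesicles in citrate at pH 5 should melt within a few tenths of a degree of those in Tris. That is trivial beside an 11°C shift.

At pH 2 the assumption breaks down. The phosphate has an apparent pKa of roughly 1–2 and begins to take up protons, which reduces headgroup hydration and allows hydrogen bonding that stabilizes the gel phase. Full protonation raises the transition to around 50°C. At pH 2, I would roughly expect 42–46°C, depending on ionic strength. Even a 2°C rise is a substantial error on an apparent 5°C depression, and it occurs just where tetracaine gains its second proton, so it would be mistaken for an effect of drug charge.

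Acid also hydrolyses DPPC's esters at 55°C. Over 30–40 minutes this should be minor, and scanning promptly with identically heated blanks will largely account for it.

Report about 11°C for pH 5, ideally confirmed against a citrate blank. The pH 2 depression cannot be determined from these data, and 5°C is probably an underestimate. Measure drug-free vesicles in glycine-HCl at pH 2, with matched ionic strength and heating, and subtract 36°C from that value. A blank at 44°C, for example, would give 8°C, halving the apparent difference between the two conditions.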